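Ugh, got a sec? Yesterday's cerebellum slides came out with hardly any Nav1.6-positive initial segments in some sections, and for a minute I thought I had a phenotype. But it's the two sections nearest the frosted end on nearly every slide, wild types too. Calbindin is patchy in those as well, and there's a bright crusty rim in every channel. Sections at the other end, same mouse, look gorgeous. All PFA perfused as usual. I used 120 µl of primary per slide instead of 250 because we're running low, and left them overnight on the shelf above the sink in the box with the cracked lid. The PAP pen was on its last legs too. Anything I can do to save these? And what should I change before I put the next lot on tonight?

Those sections almost certainly dried out. Half the volume, a leaky lid and a failing pen would do it, and the shelf probably slopes, draining antibody away from the frosted end.

The damage is usually permanent. You can soak off the coverslips in PBS and restain anything precious, but don't quantify it. Keep the good sections with even calbindin and no rim, excluding dried ones by the same rule for both genotypes.

For tonight:

1. Use an airtight food box lined with wet tissue, with slides raised above it, on a level shelf at 4°C.

2. Draw the barrier on dry glass with a fresh PAP pen. If there isn't one, lay a Parafilm coverslip over the solution.

3. Go back to 250 µl if you can. Otherwise, 120 to 150 µl under Parafilm should cover a slide, or ring fewer sections. Keep the usual dilution.

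4. Drain and load one slide at a time, then check after half an hour that every section is still covered.

While you're blocking, put 120 µl of your antibody diluent on a ringed blank slide in the box. You'll spot a slope or leaking barrier before spending any primary.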